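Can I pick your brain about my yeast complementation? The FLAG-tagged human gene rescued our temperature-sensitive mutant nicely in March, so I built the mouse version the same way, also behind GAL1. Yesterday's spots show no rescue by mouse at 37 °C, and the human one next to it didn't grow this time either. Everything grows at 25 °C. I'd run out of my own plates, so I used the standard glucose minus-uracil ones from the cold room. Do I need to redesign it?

No, there's no reason to redesign it yet. The glucose plates are almost certainly the problem, because glucose represses GAL1, so neither protein was being made. That explains why your human control failed too, while everything grew at 25 °C, where the mutant needs no rescue.

Repeat on minus-uracil plates with 2% galactose and no glucose, adding 1 to 2% raffinose if your strain grows slowly on galactose. Filter-sterilize the galactose and add it after autoclaving. Grow the cultures overnight in minus-uracil medium with 2% raffinose so they induce promptly, adjust to an OD600 of about 0.5, and spot tenfold dilutions.

Include human, mouse, empty vector and, ideally, a wild-type strain carrying empty vector. Incubate at 25 and 37 °C with a glucose set alongside, and allow three to five days, since growth on galactose is slower.

If human rescues and mouse doesn't, run an anti-FLAG blot after four to six hours in galactose. No mouse protein would send me to check the sequence and then codon usage, while good expression would make me try 33 to 35 °C for partial rescue, then an untagged mouse version, since orthologs needn't tolerate a tag equally. If human still fails, retransform from the March plasmid stock and check the incubator temperature.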